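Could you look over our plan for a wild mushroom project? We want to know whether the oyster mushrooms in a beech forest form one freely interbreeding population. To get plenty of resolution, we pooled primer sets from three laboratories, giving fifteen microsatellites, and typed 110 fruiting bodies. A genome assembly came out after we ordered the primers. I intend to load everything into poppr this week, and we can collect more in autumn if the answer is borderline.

Use that new assembly before you load anything. Separate laboratories can unknowingly target the same repeat, so your fifteen markers may cover fewer loci. Overlapping markers pass to offspring together, while the test randomizes them independently. This pushes r̄d, the standardized index of association, upward even in a freely interbreeding population. Removing clones leaves the bias intact, and an autumn collection would only make a false rejection likelier.

Align all the primers to the assembly and group nested, overlapping or adjacent products, remembering that separate contigs do not guarantee independence. Take one marker from each group, preferring clean scoring, then few missing calls, then high diversity.

Call multilocus genotypes from this reduced set, make sure the genotype accumulation curve flattens, and then clone-correct. Run `ia` with 999 permutations before and after clone correction, with the corrected run as your main result. Rerun with the alternative markers from each group, expecting agreement.

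If significance appears only when overlapping markers are included together, suspect the panel. If it survives pruning, check for mixed lineages or recent admixture before drawing conclusions about mating.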